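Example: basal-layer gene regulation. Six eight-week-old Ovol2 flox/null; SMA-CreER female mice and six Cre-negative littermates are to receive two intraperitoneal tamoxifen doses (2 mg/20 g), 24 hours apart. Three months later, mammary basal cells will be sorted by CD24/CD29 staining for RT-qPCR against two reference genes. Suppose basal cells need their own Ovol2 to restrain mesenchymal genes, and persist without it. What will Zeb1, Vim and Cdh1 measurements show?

Your readout depends on mutant cells being present and landing in the basal gate. The dose, about 100 mg/kg twice, should give appreciable though incomplete deletion, and since the cells persist, three months should not erase it. Undeleted cells will dilute the signal. As a rough illustration, a fivefold induction in half the cells gives threefold overall, whereas complete silencing in that half gives only a twofold fall.

CD24/CD29 sorting was established on normal glands and assumes that basal cells keep their surface phenotype. Cells that become fully mesenchymal could lose CD24 and drift towards the stromal population. To abolish your result, however, nearly all responding cells would have to leave the gate. Basal cells already combine epithelial and mesenchymal features, and partly shifted cells should still be collected, so attenuation is more likely. Look for that drift on the sort plots.

Deletion in luminal neighbours would complicate attribution, but it would need to be extensive, and luminal cells do not appreciably express SMA. Adult basal cells also contribute very little to the luminal layer in an undisturbed gland, so this is not a serious concern.

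Expect higher Zeb1 and Vim and lower Cdh1 than in Cre-negative littermates. Zeb1, a direct target of Ovol2 repression, will probably be clearest, while Vim starts from an appreciable basal level and the Cdh1 fall may be modest. Measuring the floxed Ovol2 exon in the same RNA will help show how far these population averages understate the change per deleted cell.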